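At a hundred million bacteria per millilitre, a metabolic mutant can rear germ-free mosquito larvae as well as its parent does. The crowd probably delivers ready-made nutrients, hiding a defect that a small inoculum reveals.

Similarly, medium containing platelet lysate can switch on interferon signalling in glioblastoma cells. The responsible ingredient is unknown, but untreated wells are already stimulated, which probably shrinks responses to test compounds. Both comparisons seem to be blunted by a background supply.

**Exercise.**

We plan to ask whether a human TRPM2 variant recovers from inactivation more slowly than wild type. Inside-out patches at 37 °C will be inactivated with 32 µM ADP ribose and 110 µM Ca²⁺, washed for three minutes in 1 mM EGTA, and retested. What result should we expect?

**Solution.** The design assumes that washing withdraws an input, but if enough remains to saturate the system, real differences vanish. Like the inoculum and the medium, the wash brings its own supply: about 1 nM Ca²⁺. Wild type doesn't recover there, probably because its inactivated state traps Ca²⁺. Expect two flat lines even if the variant is slower, inviting a false verdict of "no difference".

Compare them in 10 mM CDTA without Mg²⁺ or ADP ribose, where free Ca²⁺ is calculated to be low picomolar and wild type partly recovers. Sample from ten seconds to several minutes with a few brief pulses, and report both time constant and plateau.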